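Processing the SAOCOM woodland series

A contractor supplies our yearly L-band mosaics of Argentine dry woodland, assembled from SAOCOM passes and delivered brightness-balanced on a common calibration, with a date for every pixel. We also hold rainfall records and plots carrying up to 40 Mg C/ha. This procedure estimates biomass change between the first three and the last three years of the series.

1. Screen the acquisitions before averaging. Passes from different days can leave stripes, and the contractor's balancing may weaken the link to wetness that a rainfall correction needs.

2. Produce all nine early–late comparisons from hectare-scale linear power, using 100 × (late − early)/(early × years elapsed). Multiple partners expose an unreliable year.

3. Divide windows at least three or four swaths wide by acquisition gap in days. This separates pass combinations while limiting the influence of clearing.

4. Summarise each piece by its outer quartiles and its fraction of wooded pixels above the all-comparison median, to capture both large and small shifts. Flag values outside the window's 10th–90th percentiles.

5. Move in one-third-window steps and remove areas flagged more than half the time, so no single placement decides.

6. Weight each year's backscatter and date by its comparisons left, which suppresses suspect passes. Convert the period means to biomass and divide their difference by elapsed time.

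7. Inspect seams, stable plots and known clearings under several thresholds, because these settings come from ALOS mosaics of one region. Bias affecting an entire period will escape the screen.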